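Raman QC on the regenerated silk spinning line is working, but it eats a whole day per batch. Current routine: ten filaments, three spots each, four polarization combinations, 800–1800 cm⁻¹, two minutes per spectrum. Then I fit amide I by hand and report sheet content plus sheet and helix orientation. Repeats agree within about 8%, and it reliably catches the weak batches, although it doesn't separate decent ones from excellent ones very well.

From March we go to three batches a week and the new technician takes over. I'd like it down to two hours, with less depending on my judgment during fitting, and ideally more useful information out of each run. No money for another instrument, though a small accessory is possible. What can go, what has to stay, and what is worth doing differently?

I'd keep all ten filaments, but measure one spot on each in just two polarizations, with polarizer and analyzer both along the fiber and then both across it. At two minutes per spectrum, that cuts acquisition from four hours to 40 minutes, leaving time for mounting and checks. Keep the spectral range, since narrowing it saves nothing unless you are stitching windows.

Test this first by subsampling your archived data and confirming that it flags the same weak batches. If variation along filaments dominates, use two spots at one minute each. Dropping the crossed polarizations costs you the full order parameters and makes sheet content an index that is somewhat sensitive to orientation, so retain the full routine for borderline batches and process changes.

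Replace hand fitting with a script that removes spikes, applies a fixed baseline and fits both spectra with positions and widths fixed from your best data. Report the sheet index, the perpendicular/parallel sheet ratio near 1665 cm⁻¹, and their spread between filaments. Have the script flag poor signal or large residuals so that the technician knows when to repeat.

I'd drop helix orientation from amide I, because overlap with disordered silk makes it your least reliable number. Aligned α- and 3₁-helices also have opposite polarization there, so a mixture can look random. Your silk may not contain both, but check by fitting the helical bands near 1266, 1416 and 1241 cm⁻¹ in your archived spectra (the last includes sheet, so never use it alone). Call the helices random only if these show no polarization difference either, and add them to the script if they track strength.

Each session still needs a silicon calibration, a power check and a retained reference filament, tracked on a control chart. The most useful accessory is a slotted holder that keeps ten filaments parallel under light, consistent tension. A motorized half-wave plate comes next if switching is manual.

Decent and excellent batches may differ in defects, diameter uniformity or amorphous chain alignment, which amide I largely misses. Photograph and measure each filament while it is mounted, then check whether diameter variation or the worst filaments predict tensile results better than the means. If neither does, spend the spare time on a few tensile tests.

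Before March, have the technician run three batches alongside you, including a retained weak one, and set the pass limits using the new method.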